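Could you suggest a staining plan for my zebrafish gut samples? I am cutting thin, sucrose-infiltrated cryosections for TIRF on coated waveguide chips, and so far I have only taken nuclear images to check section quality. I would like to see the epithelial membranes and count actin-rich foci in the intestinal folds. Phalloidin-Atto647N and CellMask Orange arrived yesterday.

Use adjacent sections on separate chips, one for phalloidin and one for CellMask, and count foci only on the first. Used together on waveguides, these stains create dense bright spots that could pass for your foci. Phalloidin alone does not, and buying Atto565 won't help, since the combination is at fault. The evidence is qualitative, so check one co-stained section against phalloidin alone at equal settings.

CellMask also sticks to the chip. Before photographing membranes, bleach through the waveguide until the glow outside the tissue settles.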